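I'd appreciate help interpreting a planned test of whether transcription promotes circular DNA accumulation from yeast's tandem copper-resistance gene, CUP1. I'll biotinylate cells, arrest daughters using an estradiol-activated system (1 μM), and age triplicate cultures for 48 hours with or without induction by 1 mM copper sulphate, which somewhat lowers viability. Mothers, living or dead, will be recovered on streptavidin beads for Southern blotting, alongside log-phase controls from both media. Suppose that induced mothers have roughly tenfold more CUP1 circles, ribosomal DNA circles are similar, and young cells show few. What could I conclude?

Let's start with what the blot measures, which is CUP1 sequence migrating as circles in all the recovered mothers. Could copper simply select cells that already have more circles? If we collected only survivors, it might. But we recover the original labelled cohort, living or dead, and arrested daughters cannot overgrow it. A modest viability loss, even with some DNA lost from dead cells, is very unlikely to produce tenfold enrichment.

Next we ask whether copper changes ageing or circle retention generally. That should also shift ribosomal DNA circles, yet those are similar. The scarcity of circles in young cells from both media also argues against a rapid copper effect independent of age. Without a locus-selective effect, we would expect the two circle types to move roughly together.

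Finally, copper does more than induce transcription, but general damage would have to favour CUP1 strongly over rDNA. Its known induction of CUP1 is the simpler explanation.

With comparable loading, we can conclude that copper selectively promotes CUP1 circle accumulation during ageing, supporting the transcription hypothesis. A copper-independent inducible promoter would establish transcription as the cause more directly, and the blot alone doesn't separate formation from retention.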